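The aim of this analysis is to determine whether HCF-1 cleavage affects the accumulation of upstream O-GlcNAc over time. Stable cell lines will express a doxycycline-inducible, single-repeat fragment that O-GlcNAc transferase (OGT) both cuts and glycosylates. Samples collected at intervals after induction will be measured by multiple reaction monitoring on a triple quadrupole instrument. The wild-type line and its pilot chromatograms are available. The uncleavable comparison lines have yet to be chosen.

The primary comparison will be wild type against a docking mutant. Substituting the cleavage-site glutamate would preserve docking and tighten OGT binding, probably holding the enzyme away from upstream sites. Neither time sampling nor precise targeted measurement would distinguish the resulting deficit from a true need for cleavage.

1. The docking line will carry threonine-to-alanine changes at repeat positions 17, 19, 21 and 22, retaining glutamate 10. Independent recruitment of OGT by the upstream region makes this control workable.

2. A confirmatory line will lack the whole repeat. A glutamate-to-glutamine line will serve solely as a trapping comparator.

3. Peptide coverage will be reviewed before lines are built. Any lysines needed for tryptic digestion will be placed in all constructs and checked for effects on cleavage and overall glycosylation.

4. Immunoblots will establish that the mutants are uncleaved. OGT binding will be compared in the presence of UDP-GlcNAc, because assays with UDP or no nucleotide conceal the glutamate mutant's increased affinity.

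5. At each time point, wild-type precursor and product will be isolated separately. Transitions will cover the unmodified form and every detectable glycoform of one upstream peptide. Each glycoform's peak area will be divided by the summed areas of all these forms, and distributions will be compared at matched times using identical transitions.

6. Cleavage will be judged to have little effect if the docking and deletion lines track both wild-type species. A deficit unique to the glutamine line will be classed as a mutation artifact. A departure common to the docking and deletion lines will be reported as lost cleavage or lost recruitment, without choosing between them.

No effect size is assumed, because prior evidence is limited to lightly replicated work on overexpressed fragments, and trapping within cells is inferred. Independent inductions will supply the variation against which differences are assessed.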